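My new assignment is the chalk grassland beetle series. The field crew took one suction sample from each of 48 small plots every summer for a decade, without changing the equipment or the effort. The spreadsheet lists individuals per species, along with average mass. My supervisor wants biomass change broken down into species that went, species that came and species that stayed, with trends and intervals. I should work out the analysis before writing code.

Scarce beetles will come and go from samples by luck, so I need a measure of that luck with no real change in it. Reshuffling pooled years at their observed totals won't do, since a uniform decline would reappear intact in the shuffles. The yardstick has to come from within a sample.

1. I'll divide every sample of N beetles in two. A receives k individuals chosen without replacement, where k is Poisson with mean N/2, and B receives the rest. If either would be empty, I draw again.

2. I'll partition A versus B both ways to make my lag-zero controls. Loss is the negative biomass of species present only in the first, gain is the biomass of those only in the second, and what remains of the difference goes to shared species.

3. I'll reuse exactly these halves between years, pairing like letters and reporting biomass per half-sample. This is essential, because whole samples have proportionally less noise than my controls.

4. Years one to five will serve as starts, so no odd summer dominates. I'll keep lags with at least two year pairs and try other starting windows.

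5. Each component gets regressed on lag, controls included, with plot, starting year and comparison year as random effects. Heavy-tailed residuals would call for sign(x)√|x|. I'm looking for departures from lag zero, such as deepening losses with flat gains.

6. Since comparisons share samples, I'll fit 1,000 random subsets, each using a plot-year only once, and give the median with the 2.5th and 97.5th percentiles.

7. I'll refit without controls in case they create the trend, and again without species found in under 10% or 30% of plots. Noise shifts as communities thin, so I'll also plot controls and coverage, about 1 − singletons/N, by calendar year.

The case for halves standing in for field replicates rests on little evidence, and aggregated beetles could make them too optimistic. Any duplicate samples in the archive would let me test that. Weather effects on capture remain unmeasured, and I won't describe undetected species as extinct.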